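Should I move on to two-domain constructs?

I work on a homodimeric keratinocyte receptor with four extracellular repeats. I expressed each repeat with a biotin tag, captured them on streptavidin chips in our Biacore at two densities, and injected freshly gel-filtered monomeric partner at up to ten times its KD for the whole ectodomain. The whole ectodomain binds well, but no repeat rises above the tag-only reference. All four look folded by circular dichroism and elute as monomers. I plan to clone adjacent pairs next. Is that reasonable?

Yes, go ahead. New constructs would be premature if your negatives came only from a plate assay with pentamerised preys, because a domain of a dimeric receptor can fail there and still bind well by surface plasmon resonance (SPR). Your measurements already come from SPR, with a working positive control, and you have checked folding and oligomeric state.

Make repeats 1–2, 2–3 and 3–4, and run them beside the whole ectodomain, since some repeats bind only in tandem. If the pairs also fail, try forced dimers.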